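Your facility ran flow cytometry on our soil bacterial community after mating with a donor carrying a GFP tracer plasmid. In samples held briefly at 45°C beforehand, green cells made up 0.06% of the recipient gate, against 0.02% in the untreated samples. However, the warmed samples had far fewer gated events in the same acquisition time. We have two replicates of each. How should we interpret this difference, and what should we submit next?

These data don't yet show that warming increased transfer. The percentage tripled, but heat may have lysed recipients or shifted them out of the gate, shrinking the denominator. If gated events fell about threefold, you recorded roughly the same number of green cells. A real increase remains possible, but two replicates cannot establish it.

Start with the raw green counts in the existing files, per volume if flow rate and dilution matched. At 0.02%, 50,000 events gives only ten positives, so counting noise matters. We should also check the time traces for clogs, and the plots for shifted scatter, increased autofluorescence and donor cells stuck to recipients.

Next, please submit at least four independent matings per treatment, splitting each community preparation into warmed and untreated halves. Include recipient-only controls for both treatments, donor alone, and donor mixed with recipients immediately before acquisition to measure false positives. Aliquots taken just before and after warming will show cell loss directly.

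Ask for counting beads, a compatible viability stain and enough volume for at least 100 green events, about 500,000 recipients at your lower frequency. More green recipients both per mating and per viable recipient would support improved transfer, whereas an unchanged absolute count would suggest selective survival. Sorting some positives for microscopy would confirm that they aren't donor aggregates.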